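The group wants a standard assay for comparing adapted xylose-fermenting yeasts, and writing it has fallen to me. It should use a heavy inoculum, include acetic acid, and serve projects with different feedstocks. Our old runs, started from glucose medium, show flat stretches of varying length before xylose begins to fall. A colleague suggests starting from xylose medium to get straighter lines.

Those flat stretches may be worth measuring. They can reflect how readily each strain turns on xylose metabolism in acid, which adaptation might improve without raising the induced rate. Removing them could even invert our ranking.

My protocol will require both starter sugars for every strain and its parent, with cells harvested before sugar runs out. We will report two rankings of uptake per biomass, lag included, and see whether they agree. Projects whose cells consume glucose first should follow the glucose starters, while those pitching induced cells into low-glucose liquor should follow the xylose starters.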